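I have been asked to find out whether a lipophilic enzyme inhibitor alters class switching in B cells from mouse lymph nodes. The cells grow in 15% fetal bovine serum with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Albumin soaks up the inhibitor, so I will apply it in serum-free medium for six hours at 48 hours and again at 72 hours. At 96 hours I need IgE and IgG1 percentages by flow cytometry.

What leaves with the serum besides albumin? Its glucocorticoids do, and they act directly on B cells to promote IgE switching. Two gaps this short can lower IgE even in my vehicle wells. IgG1 will barely move, so it cannot warn me. I need to put the steroid back. B-27 would supply corticosterone, but it would also bring back albumin.

1. I will split each mouse's cells among continuous serum, plain serum-free pulses, and pulses with corticosterone at several doses around 100 ng/mL (about 290 nM). Washes and solvent will match.

2. Every pulse will contain 5 ng/mL IL-4, 0.5 µg/mL anti-CD40 and 2-mercaptoethanol. Afterward I will wash the cells and return them to serum medium with stimuli.

3. At harvest I will strip receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix, and stain intracellularly for both isotypes.

4. From the IgE percentages I will calculate recovery as (supplemented − unsupplemented) / (continuous serum − unsupplemented), then pick the dose closest to one. The starting dose is not optimized, and too much could push IgE above baseline.

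5. To check the explanation in my cells, I will pulse complete-medium cultures with a nontoxic dose of the receptor antagonist mifepristone. IgE should fall while IgG1 holds. Dexamethasone, conversely, should selectively raise epsilon germline transcripts.

6. In the real experiment, inhibitor and vehicle wells will receive the same steroid dose. I will also keep a steroid-free pair, because a compound can lower IgE by blocking the steroid's contribution, as IκB kinase inhibition does.

I will stay with one serum lot throughout. An effect of changing lots is plausible, though untested, and it is easy to avoid.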